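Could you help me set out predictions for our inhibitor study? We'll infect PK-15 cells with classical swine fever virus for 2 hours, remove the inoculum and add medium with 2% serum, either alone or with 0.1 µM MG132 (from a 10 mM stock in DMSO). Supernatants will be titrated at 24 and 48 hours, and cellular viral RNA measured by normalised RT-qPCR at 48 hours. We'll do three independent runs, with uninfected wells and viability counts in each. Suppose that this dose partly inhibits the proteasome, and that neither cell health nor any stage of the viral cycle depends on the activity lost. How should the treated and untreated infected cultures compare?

On your assumption, the lost proteasome activity matters to neither the cells nor the virus, so any reproducible difference would have to come from something else added with the treatment. If the study gave a misleading effect while viability and uninfected wells looked fine, I would first look at the solvent. Only the treated cultures receive DMSO, and those controls would miss a solvent effect on virus yield.

However, going from 10 mM to 0.1 µM is a 100,000-fold dilution, which leaves 0.001% DMSO. That is a hundred times below the 0.1% routinely tolerated in culture. It would take extraordinary sensitivity for this trace to move a titre measurably, so medium alone is a reasonable comparator here.

The other thing those controls could miss is MG132 acting on another protease that the virus needs. It can inhibit calpains and cathepsins, but substantial effects in cells generally call for higher concentrations. You also add it after the initial entry period, and any drug carried into the titration is diluted further with the sample. An off-target effect large enough to alter your readouts is therefore unlikely.

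I would predict that treated and untreated cultures have essentially the same titres at both 24 and 48 hours, probably rising together between those times. Normalised viral RNA at 48 hours should give a treated-to-untreated ratio near 1, or a ΔΔCt near zero, and viability should match. Expect some scatter, roughly a few tenths of a log in titre, with no consistent direction across runs. That result would show that the virus tolerates this degree of proteasome inhibition, while leaving open whether it needs the activity that remains.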